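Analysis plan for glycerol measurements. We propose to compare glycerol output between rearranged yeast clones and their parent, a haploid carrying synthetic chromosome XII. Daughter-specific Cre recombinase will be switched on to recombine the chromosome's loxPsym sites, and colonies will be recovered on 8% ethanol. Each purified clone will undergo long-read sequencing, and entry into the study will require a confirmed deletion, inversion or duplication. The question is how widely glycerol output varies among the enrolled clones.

The customary analysis treats every selected clone as rearranged, which is unsound when growth is the only evidence. In haploid synthetic XII yeast, this Cre-driven shuffling, called SCRaMbLE, followed by 8% ethanol selection gives many colonies with no detectable rearrangement, even when uninduced cells give no colonies. A panel chosen on growth alone would therefore include clones that do not belong in it.

Our entry rule removes that problem, because every enrolled clone has a rearrangement confirmed by its own sequence. No reporter of Cre activity or additional PCR screen is needed.

We will grow independent replicate cultures of each clone beside the parent, randomize their positions, and measure glycerol at a matched growth stage. Output will be normalized to biomass. For each clone, we will report the mean difference from the parent with a confidence interval. These comparisons will describe the enrolled clones without assigning any trait to a particular structural change.

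All enrolled clones will be analyzed as rearranged, and the measurements will proceed as designed.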